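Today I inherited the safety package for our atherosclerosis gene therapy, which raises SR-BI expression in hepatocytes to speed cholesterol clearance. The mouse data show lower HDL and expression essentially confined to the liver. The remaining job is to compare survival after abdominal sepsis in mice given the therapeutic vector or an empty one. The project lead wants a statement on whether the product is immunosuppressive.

I can't equate extra deaths with immunosuppression. By taking up HDL cholesterol, the liver could drain adrenal stores and limit stress corticosterone without any adrenal expression. That needs checking for this vector, so I'll measure resting adrenal lipid and septic corticosterone in both groups.

I'll also split each vector group between glucocorticoid-plus-mineralocorticoid replacement and vehicle. Rescue means outliving vehicle mice given the same vector, because a shrinking gap might only reflect steroids hurting the controls. If rescue accompanies depleted lipid and low hormone, I'll report a likely adrenal liability.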